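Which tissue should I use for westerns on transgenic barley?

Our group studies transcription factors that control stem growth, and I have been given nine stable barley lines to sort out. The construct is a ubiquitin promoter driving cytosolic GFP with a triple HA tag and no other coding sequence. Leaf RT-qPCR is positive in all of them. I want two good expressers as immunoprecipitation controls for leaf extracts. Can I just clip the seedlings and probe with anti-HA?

Yes, leaf clippings will do the job, and you get to keep the plants.

Tissue choice becomes a problem when the tagged product is a regulatory protein whose stability varies around the plant. A transcription factor can be transcribed strongly everywhere yet be undetectable in leaves, apparently because the proteasome removes it there. For such a construct, you would pilot the organs where the native gene is most active and follow up blank leaves with MG132 in living protoplasts.

Your construct encodes only tagged GFP. It has no transcription factor attached to bring about that regulated turnover, and ordinary GFP accumulates readily in leaves. You have no reason to dissect apices or set up inhibitor treatments.

I would run the screen this way.

1. Grow the lines together with untransformed barley, and identify carriers if the insert is still segregating.
2. Cut the same portion of the second leaf from about three carriers per line, all at the same stage. Freeze the pieces in liquid nitrogen.
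3. Grind them, extract in SDS buffer, spin out the debris, and measure protein with an assay compatible with your buffer.
4. Load equal amounts, starting at around 20 µg per lane. Include untransformed leaf and a known HA-tagged protein, and repeat one extract across gels.
5. Transfer, record a total protein stain, and probe with anti-HA. Look for a band a little above 30 kDa, since GFP itself is about 27 kDa.
6. Using an exposure that is not saturated, divide each band's intensity by the stain in its lane. Keep two lines with clear signals that agree between siblings.

If a line is weak while its loading and the positive control look fine, take it at face value as a poor producer and choose another.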